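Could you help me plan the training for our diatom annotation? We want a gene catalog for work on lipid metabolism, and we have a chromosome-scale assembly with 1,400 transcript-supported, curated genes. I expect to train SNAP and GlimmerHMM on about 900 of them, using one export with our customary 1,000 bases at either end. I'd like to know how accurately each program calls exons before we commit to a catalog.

Let each program have its own flank length. In Toxoplasma gondii, at your training size, 1,000-base flanks put SNAP as much as about ten points behind 250-base flanks on both exon measures, while GlimmerHMM's exon calls are barely affected. A common export can therefore hold one program back. That knowledge comes from one Toxoplasma chromosome, and your diatom's best lengths could differ, so I would proceed as follows.

1. Withhold a chromosome and draw three sets of 900 genes from the remainder.
2. Write out each set with 250, 500 and 1,000 bases per side. Mend coordinate errors and rejected genes, because faults shared by the exports can mask differences.
3. Train both programs on all nine exports.
4. Within the withheld chromosome's curated genes, calculate the fraction of real exons recovered and the fraction of predicted exons that are correct. Require both boundaries to agree.
5. Judge each program separately. Switch to a length if its advantage exceeds the variation among your three sets, and otherwise keep your customary 1,000.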